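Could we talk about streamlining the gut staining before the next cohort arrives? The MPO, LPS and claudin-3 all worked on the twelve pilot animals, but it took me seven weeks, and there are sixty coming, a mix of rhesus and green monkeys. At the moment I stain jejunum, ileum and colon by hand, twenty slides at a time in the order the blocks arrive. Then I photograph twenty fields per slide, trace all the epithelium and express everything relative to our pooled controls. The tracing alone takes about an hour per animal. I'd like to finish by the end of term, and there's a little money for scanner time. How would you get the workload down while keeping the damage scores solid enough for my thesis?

I'd spend the money on whole-slide scanning, replace full tracing with sampling and stop pooling controls across species. At your pilot pace, sixty animals would take 35 weeks, and tracing is only about sixty hours of that, so staining and photography need cutting too.

1. Make colon your primary site, unless your hypothesis or pilot points to the small bowel. That takes you from 540 slides to 180. If you need all three sites, ask histology to mount them together on one slide per marker.

2. Stop staining in arrival order, which can confound batch with biology. Balance species and experimental groups across runs, with a section from the same healthy and damaged blocks in each. Colon alone is about ten runs, or four to five weeks. An autostainer is better if available, but check it on pilot tissue first. Reserve one lot of each antibody.

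3. Scan at 20x with coded filenames. Try a few slides first to check focus and cost. If money runs short, scan claudin-3 and photograph about ten systematically spaced fields for the others.

4. Batch the MPO and LPS analysis in QuPath, measuring MPO cells per square millimetre and percentage LPS-positive area in lamina propria. Exclude luminal contents and glance over every overlay.

5. For claudin-3, place a randomly offset line grid over the section and score each crossing of the luminal surface as intact or breached. Start with about 200 crossings per animal, using more if breaches are rare. Define sectioning tears beforehand so they don't count as damage.

6. Analyse raw values with species and run in the model, keeping the animal as the unit. Compare each species with its own controls. Healthy green monkeys can have as much colonic LPS and MPO as some chronically SIV-infected rhesus despite intact epithelium, so pooling could make them look damaged and mask damage in rhesus. Baselines may vary between colonies, so check your pilot controls. Judge damage by change from baseline and claudin-3 breaches. If those disagree, stain an axillary node for LPS to check for spread beyond the gut.

Before the cohort arrives, score the twelve pilots this way and check agreement with your tracings on a Bland-Altman plot. If the grid misses focal damage, measure just the breaches against a simple surface line. Then freeze the protocol and have a colleague blindly rescore 10%, which gives you a validation section for the thesis.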